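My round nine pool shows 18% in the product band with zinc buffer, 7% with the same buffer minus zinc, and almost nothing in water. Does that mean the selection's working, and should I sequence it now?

It may be, but confirm that the band is cleaved before sequencing. Salt carried into loading buffer can let intact guanine-rich strands fold, even in urea, and run like product. Folding and catalysis both need salt, so the water control can't separate them.

Elute both bands, ethanol precipitate, wash with 70% ethanol, and dissolve in salt-free urea loading buffer with EDTA. Heat at 90 °C for five minutes and load immediately beside markers. Anything returning to full length was folded. If that's most of it, restart from an early pool, quenching with excess EDTA and using this workup every round.

If the bands stay put, zinc adds about 11 percentage points. The other 7% most likely comes from sequences using the buffer's sodium, or magnesium if present, with trace metals or plain RNA hydrolysis as alternatives. Repeat at a few time points, including zero, with these controls:

- Test the starting library with and without zinc. If it stays near zero, your activity was selected. If it matches round nine, you're seeing background cleavage.
- Add EDTA to the zinc-free buffer, in excess of any magnesium. Cleavage that persists suggests sequences needing no divalent metal. If it disappears from a magnesium-free buffer, suspect trace metals.

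Then sequence round nine, a couple of earlier rounds, and the cleaved bands from both reactions. About 100,000 reads each is plenty. Pick ten or so families that rise across rounds and are favored with zinc, and test them individually, since the most abundant may not need it.

If most are zinc-independent, run two or three more rounds with a negative step. Incubate in zinc-free buffer for several hours, gel-purify the uncleaved DNA, then give it only 5 to 10 minutes with zinc.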